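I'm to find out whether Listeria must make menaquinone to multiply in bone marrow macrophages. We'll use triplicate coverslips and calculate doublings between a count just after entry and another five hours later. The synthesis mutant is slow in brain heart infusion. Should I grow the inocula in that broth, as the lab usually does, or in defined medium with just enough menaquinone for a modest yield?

Most people would worry about unequal uptake, but counting from after entry takes care of that. What bothers me is that a long preparation feeds into a brief test. Cells don't shed their physiology when their medium is rinsed away. Natural killer cells stimulated right up to harvest can make recipient mice lose weight despite being washed, probably because they arrive still activated.

What my bacteria would probably bring along is menaquinone from the broth, lodged in their membranes and used over and over. An eightfold surplus would cover three doublings. The mutant could keep pace, and I'd wrongly decide that synthesis is unnecessary or that the host provides.

Its slowness in broth is no reassurance, because such mutants can struggle there and still multiply normally in macrophages for hours. I'll take the second option. Both strains will grow overnight in defined medium, starting near 25 ng/ml menaquinone and adjusting until yield is limited but viability holds. Amply supplemented cultures will control for the change of medium. Each inoculum then gets tested with and without menaquinone, at a dose titrated for the assay. I'll call synthesis necessary if the depleted mutant falls behind and the supplement restores it.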